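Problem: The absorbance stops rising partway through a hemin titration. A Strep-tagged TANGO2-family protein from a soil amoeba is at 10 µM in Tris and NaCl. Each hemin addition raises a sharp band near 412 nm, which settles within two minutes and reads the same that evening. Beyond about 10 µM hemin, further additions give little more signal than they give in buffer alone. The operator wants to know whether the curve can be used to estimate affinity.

The usual approach is to add hemin in plain buffer, scan after a few minutes and fit the curve. Its flaw is that it assumes prompt binding to ferric heme. A TANGO2-family protein can need more than four hours to show a Soret peak without reductant, so an absent or creeping signal calls for six hours of dark incubation with and without 5 mM dithiothreitol. Here, however, the band settles in two minutes and stays put. The assumption holds, and the ordinary titration is appropriate.

1. Prepare 10 µM protein with a series of hemin concentrations from 0 to 30 µM. Use a fresh DMSO stock and keep the solvent concentration equal throughout.
2. Make a hemin-only control at each concentration, along with a protein-only control and a buffer blank.
3. Wait five minutes, which comfortably covers the settling time, and scan from 300 to 600 nm.
4. Correct all spectra for buffer, then subtract both controls from each mixture. Existing readings will serve if they include these controls.
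5. Plot the corrected peak absorbance, ΔA, against total hemin. Leveling off near 10 µM suggests one heme per protein, which would explain the symptom.
6. Fit ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P). Here ΔAmax is the signal at saturation, P is total protein, H is total heme, and S = P + H + Kd. This equation allows for the depletion of free hemin by binding.
7. Report Kd as apparent. If the bend is very sharp, the data may support only an upper limit.
8. Run a nonbinding protein or a folded binding-site mutant identically, and seek confirmation by tryptophan quenching corrected for heme's absorbance.

The result describes ferric heme binding by the purified protein. A transport role in the amoeba would need separate evidence.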